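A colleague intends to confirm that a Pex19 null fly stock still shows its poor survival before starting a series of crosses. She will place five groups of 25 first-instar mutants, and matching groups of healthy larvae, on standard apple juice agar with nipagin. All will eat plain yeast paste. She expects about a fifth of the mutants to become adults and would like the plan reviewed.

The medium deserves a moment's thought with this genotype. When Pex19 mutants are fed synthetic C12:0 or C14:0 triacylglycerols, nipagin in the agar prevents the survival benefit from showing, and such experiments need plates made without it.

Her larvae will receive no supplement, however, so there is no rescue to conceal. Nor will the antifungal exaggerate the defect she wants to confirm, because taking it away does not improve the survival of unsupplemented mutants. A separate batch of agar would add work without changing her conclusion.

The rest of the design suits the purpose. Starting with counted first instars gives a clear denominator, and the healthy larvae will show whether handling and rearing conditions are adequate. She should rear both genotypes side by side, treat each plate as one replicate, and note the medium alongside the adult counts. Low mutant survival next to good control survival will confirm the phenotype.

The plan should go ahead on standard plates as written.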